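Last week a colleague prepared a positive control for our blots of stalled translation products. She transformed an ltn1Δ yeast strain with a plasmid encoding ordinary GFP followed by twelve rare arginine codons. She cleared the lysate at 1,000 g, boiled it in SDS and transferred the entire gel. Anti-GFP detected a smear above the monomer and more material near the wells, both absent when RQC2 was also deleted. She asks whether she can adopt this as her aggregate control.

Rejecting this control because it uses GFP would be a mistake. That concern arises in cells with working Ltn1, where lysines are removed to let chains escape ubiquitylation and gain alanine-threonine tails. Lysine-free GFP accumulates poorly and can show tails without visible aggregates, so a tolerant carrier such as Protein A ZZ, stalled on ribozyme-cleaved mRNA, is preferable there.

Her strain lacks Ltn1, and her GFP keeps its lysines, so the concern does not apply. She should adopt the control, reading the Rqc2-dependent material near the wells as SDS-resistant aggregate.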